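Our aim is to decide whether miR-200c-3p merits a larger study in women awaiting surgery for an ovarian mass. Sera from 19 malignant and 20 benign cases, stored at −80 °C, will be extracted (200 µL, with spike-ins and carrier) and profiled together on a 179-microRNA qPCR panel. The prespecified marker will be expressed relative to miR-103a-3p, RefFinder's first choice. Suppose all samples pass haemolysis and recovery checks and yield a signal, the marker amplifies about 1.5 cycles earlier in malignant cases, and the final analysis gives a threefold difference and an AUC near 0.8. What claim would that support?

My first question is whether the denominator could be producing the difference. RefFinder ranks stability, which does not guarantee that miR-103a-3p is equal between diagnoses, and this microRNA is abundant in blood cells and platelets, which can differ in cancer. If it were lower in malignant cases, an unchanged marker would appear raised.

The numbers let me size that up. A threefold difference corresponds to about 1.6 cycles, so the reference would have to amplify that much later in malignant cases to create the whole effect. But miR-200c-3p already amplifies about 1.5 cycles earlier before normalisation, which is about 2.8-fold at good efficiency. That leaves only about 0.1 cycle for the reference. With equal serum volumes and acceptable recovery and haemolysis checks, the difference lies in the marker itself. The near agreement also argues against malignant samples simply yielding more RNA overall, because normalisation would have removed that.

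Next I consider whether the AUC is flattering. Picking the best of 179 microRNAs would inflate it, but this marker was prespecified, and every sample gave a signal, so neither selection nor imputed values explain it. The real limit is precision. With 19 and 20 women, I estimate a rough 95% interval of 0.65 to 0.94, which spans modest to very good discrimination.

I would claim that, in this preoperative cohort, serum miR-200c-3p is about threefold higher with malignant than with benign ovarian masses and distinguishes them moderately well, enough to merit the larger study. That study should establish a threshold, examine performance by stage and histological type, and test whether the marker adds to CA-125 and imaging. The present result supports a promising candidate, with clinical usefulness still to be shown.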